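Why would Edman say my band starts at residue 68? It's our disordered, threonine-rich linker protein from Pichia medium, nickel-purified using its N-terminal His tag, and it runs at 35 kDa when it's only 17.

Most likely the protein has been clipped after residue 67, and that band is the C-terminal fragment. Disordered linkers are easy targets for Pichia proteases. Even with only about 10 kDa of polypeptide left, it can run at 35 kDa, because O-mannosylation of the threonines and disorder can both greatly slow migration.

That fragment has lost its tag, so why did it purify? There are two main possibilities:

- It copurified, either by associating with tagged material or by binding the resin itself. Look for histidine clusters from residue 68 onward, as even HXHXH may be enough.
- The band also contains tagged protein with a blocked N terminus, such as pyroglutamate, so Edman sees only the clipped chain.

Run an anti-His blot beside a stained lane. A His-negative band supports a copurifying fragment, while a positive one suggests a mixture. Check the stained lane for the small tagged piece, which can escape blotting. Ask the facility whether there was a minor sequence or unexpectedly low yield. Repeating the nickel step in 6 M guanidine with 10 to 20 mM imidazole should remove passengers held by tagged protein, but a fragment that binds the resin itself can persist, so recovery doesn't prove it has a tag.

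Look just before residue 68 for paired or single basic residues, which suggest Kex2 or yapsin cleavage, and mutate them if you can. Otherwise, harvest earlier, induce at 20 to 25 °C in medium buffered near pH 6 with 1% casamino acids, and purify cold with inhibitors. If clipping persists, try a protease-deficient host, add an N-terminal Strep or FLAG tag for a second purification, or use E. coli. A C-terminal tag would capture this fragment too.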